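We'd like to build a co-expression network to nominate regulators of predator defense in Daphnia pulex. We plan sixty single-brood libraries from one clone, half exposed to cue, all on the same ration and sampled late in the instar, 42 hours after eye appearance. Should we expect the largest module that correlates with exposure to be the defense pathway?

Networks usually raise concerns about sample size, but sixty libraries is respectable. What catches my eye is the single sampling age on the approach to a developmental event. Whenever samples differ in their progress through a shared program, all the genes following that program correlate, whether or not they regulate one another.

Your largest module could well be molt preparation. A surplus of slower broods in the exposed half would make it correlate negatively with cue, and you would nominate molting genes as defense regulators.

Even with tight timing, broods can sort into molt sub-stages that account for more expression variation than cue. Identify them from the sample clusters and the premolt markers kkv and nvd1, and count exposed and control broods in each. Work within sub-stages where both are replicated, and adjust for a two-marker phase score before correlating genes. Take candidates from modules still associated with exposure, and analyze phase separately as an outcome, since adjustment would remove any effect acting through a delay.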